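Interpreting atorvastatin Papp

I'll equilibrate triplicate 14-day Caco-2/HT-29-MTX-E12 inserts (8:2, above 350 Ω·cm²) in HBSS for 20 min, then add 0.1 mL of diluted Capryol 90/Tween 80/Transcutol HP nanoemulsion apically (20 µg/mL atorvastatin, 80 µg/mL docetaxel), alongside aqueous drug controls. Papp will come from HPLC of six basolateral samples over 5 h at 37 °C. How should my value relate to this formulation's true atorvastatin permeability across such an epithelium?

Your cells first spend 20 minutes in warm HBSS, which they tolerate well, and then meet oil droplets, surfactant and roughly 100 µM docetaxel. The question is whether they still form an epithelium five hours later, since a leak would look like improved transport. Docetaxel reaches their microtubules early, but it kills mainly through mitotic arrest over a day or more, and few cells in a confluent 14-day layer are dividing. Substantial cell loss within your run is unlikely.

The excipients act faster. Capryol can loosen junctions and Tween 80 can perturb membranes within minutes. However, the emulsion is diluted, much of the Capryol stays in droplets, and the goblet cells provide some mucus cover. Modest loosening and reduced efflux are also part of the formulation's true effect. Misleading you would take sustained damage, which becomes plausible as total excipient approaches roughly a percent. You haven't given that concentration, and starting TEER cannot exclude later injury, but dilution and mucus make gross breakdown the less likely outcome.

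Meanwhile, atorvastatin is leaving a small donor pool. Assuming a 0.33 cm² insert, a Papp of 2 × 10⁻⁶ cm/s removes about 11% in five hours, lowering the fitted value by only about 6%. At 10⁻⁵ cm/s, the underestimate approaches 25%, but your six samples let you fit the early slope or correct for depletion.

I would expect your Papp to be a reasonable estimate of this formulation's true atorvastatin permeability in this model, perhaps slightly low if transport is fast. It includes any contribution from the excipients and docetaxel. Correct for sample replacement, use the linear part of the curve, and confirm integrity with a final TEER or Lucifer yellow reading. If flux accelerates late while resistance collapses, exclude those points and dilute further.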